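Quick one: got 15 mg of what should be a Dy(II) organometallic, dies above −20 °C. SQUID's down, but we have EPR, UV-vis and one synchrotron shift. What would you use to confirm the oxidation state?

I'd start with cold UV-vis, then use the shift for Dy L3 XANES. Peak position alone may be ambiguous: 4f¹⁰ Dy(II) lies about 7 eV below Dy(III), but 4f⁹5d¹, common with cyclopentadienyl ligands, may shift by only 1 eV or less.

Use about 2 mg to make a roughly 1 mM solution in a prechilled solvent it tolerates, and measure in a sealed cell at −40 °C or below. Look for broad, intense visible or near-infrared bands that are absent from the precursor and vanish on warming or air exposure. These support Dy(II), although ligand radicals can look similar.

For XANES near 7790 eV, mix 5 to 8 mg with cold, dry boron nitride, seal it and measure in an unfocused beam under vacuum at 100 K or below. Run the Dy(III) precursor and a deliberately oxidized portion, with a simultaneous cobalt foil reference. Compare quick repeat scans for beam damage. A large shift settles it, while a small, reproducible one plus the optical bands makes a good case for 4f⁹5d¹.

If the shift is small, also compare identically smoothed second derivatives. Tris(cyclopentadienyl) Dy(III) has an extra minimum 2 to 3 eV below its peak, whose loss supports mostly 4f⁹5d¹ Dy(II). If material allows, check that a 1:1 mixture still shows it. Other ligand sets may behave differently.

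Use EPR only if ligand reduction is plausible. A sharp signal near g = 2 suggests an organic radical, but silence proves little with dysprosium.

Keep the remainder in reserve, transport it in a dry shipper, and prechill every tool, since a few milligrams warm up in seconds on a spatula.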